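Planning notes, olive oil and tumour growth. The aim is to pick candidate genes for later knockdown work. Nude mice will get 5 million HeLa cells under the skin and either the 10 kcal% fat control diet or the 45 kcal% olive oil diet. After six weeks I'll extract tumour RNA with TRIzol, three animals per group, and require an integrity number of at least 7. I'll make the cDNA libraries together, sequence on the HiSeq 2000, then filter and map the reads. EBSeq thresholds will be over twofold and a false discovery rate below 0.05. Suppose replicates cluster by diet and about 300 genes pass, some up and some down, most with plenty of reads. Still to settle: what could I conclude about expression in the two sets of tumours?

If these candidates later proved false, where would I look? Integrity scores and clustering cannot reveal a technical bias that follows diet. Library preparation and sequencing do favour certain lengths and base compositions, but I am comparing each gene with itself in libraries made together, so those biases should largely cancel. Producing hundreds of twofold changes in well-covered genes would take a strong group-specific distortion, and nothing here suggests one. I would simply mix the groups across lanes.

The other blind spot is that xenografts contain mouse stroma, whose reads can map to conserved human genes. To double a gene's count, the extra misassigned reads would have to equal its existing signal. That could happen for some genes barely expressed in HeLa, but it is unlikely to explain most of the 300. Mapping to a combined human and mouse reference would identify those cases.

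I could conclude that tumours from the two diet groups differ in expression, with about 300 credible candidates for knockdown, prioritizing well-covered human transcripts. The differences belong to the high-fat olive oil diet as a whole, so they would not separate olive oil from fat content, or show which genes drive growth rather than respond to it.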